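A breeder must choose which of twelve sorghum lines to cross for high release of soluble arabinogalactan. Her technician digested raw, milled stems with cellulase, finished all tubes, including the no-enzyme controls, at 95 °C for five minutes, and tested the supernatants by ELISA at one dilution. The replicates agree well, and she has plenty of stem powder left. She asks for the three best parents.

**1. Can she choose from these readings?**

She should wait. Heating digests of un-pretreated biomass can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably through precipitation of protein-linked glycans. Her ranking may reflect what survived heating.

**2. Do the matched controls protect her?**

No. They were heated too, which hides the loss, and no correction factor exists.

**3. What should she do?**

She should repeat the digests, chill them, centrifuge and filter cold, and freeze aliquots, then rank the lines from those. Heating is acceptable only where heated and unheated controls agree within replicate variation.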